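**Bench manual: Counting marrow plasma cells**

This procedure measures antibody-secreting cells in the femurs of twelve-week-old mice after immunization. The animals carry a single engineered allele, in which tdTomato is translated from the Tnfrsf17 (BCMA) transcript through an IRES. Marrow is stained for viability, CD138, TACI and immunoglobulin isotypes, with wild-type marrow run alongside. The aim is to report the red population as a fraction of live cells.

Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, and constitutive BCMA-Cre marks the entire animal, which is why Cre drivers need stage-by-stage expression checks through early post-implantation. Here tdTomato comes directly from the transcript, so embryonic expression leaves no lasting mark. Count normally.

1. Set the red gate using wild-type marrow to exclude autofluorescence.
2. Confirm that gated cells are CD138+TACI+ to establish their identity.
3. Report their frequency, typically below 1%, split by isotype, because immature IgG and IgM cells are dimmer while IgA plasmablasts are already bright.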